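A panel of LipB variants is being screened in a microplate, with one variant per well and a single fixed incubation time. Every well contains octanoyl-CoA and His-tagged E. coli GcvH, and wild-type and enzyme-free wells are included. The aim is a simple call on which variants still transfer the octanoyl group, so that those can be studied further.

Migration through an SDS gel depends on bound detergent, charge and shape as well as mass. Mass predicts position only when the other factors behave typically, and small acidic proteins bind SDS poorly. It follows that adding a mere 126 Da need not be invisible. The direction cannot be deduced, but in practice octanoyl-GcvH outruns apo-GcvH, more distinctly on 12% SDS gels than on 12% native gels. Therefore, stop every well with SDS loading buffer, to 1×, and run 12% SDS-PAGE. Score variants as active when a band appears below the enzyme-free GcvH position, matching wild-type product.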